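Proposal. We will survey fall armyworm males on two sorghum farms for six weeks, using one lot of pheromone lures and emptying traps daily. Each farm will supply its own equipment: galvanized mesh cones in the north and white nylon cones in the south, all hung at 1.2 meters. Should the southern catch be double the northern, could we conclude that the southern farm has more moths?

Review. The traps change in appearance along with the site. An insect following a scent may also steer by eye, so a more conspicuous trap can collect more from an equal population. Here that could favor the south and make an equipment difference look like heavier infestation.

Fall armyworm favors bright multicolored buckets over green ones, but for cones this is a suspicion, borrowed from corn earworm. Those males appear to use brightness against foliage even at night, and bare wire can catch under half as many as white nylon. Wrapping the wire in white cheesecloth helps by a variable amount, so no fixed correction is available.

Please use one design on both farms. To choose it, wrap the cones and collectors of several wire traps, leaving the entrances open, and rotate them nightly with bare and nylon traps in replicated blocks. Compare each design's share of its block's nightly catch.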